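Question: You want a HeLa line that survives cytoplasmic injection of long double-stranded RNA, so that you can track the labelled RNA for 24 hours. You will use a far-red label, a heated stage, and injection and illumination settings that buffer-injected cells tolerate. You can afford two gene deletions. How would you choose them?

Model answer: Physical damage is the obvious concern, but buffer-injected cells tolerate these settings. The harder issue is ranking targets individually when they will operate together. A factor's importance is easily missed if the test lacks something present in real use. Calcium sensor variants, for example, can look alike until cellular levels of magnesium are included.

Here, endosomal TLR3 stimulation alone barely kills, so one might waste the second deletion on a cytosolic component such as MAVS. But injected RNA activates PKR, stopping translation and lowering the caspase-8 inhibitor cFLIP. Endosomal signalling through TRIF then drives death, despite the cytoplasmic delivery.

I would delete PKR and TRIF, which together protect HeLa fully. To validate the line, I would inject it alongside the parent and both single knockouts, following individual cells from 3 to 24 hours.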